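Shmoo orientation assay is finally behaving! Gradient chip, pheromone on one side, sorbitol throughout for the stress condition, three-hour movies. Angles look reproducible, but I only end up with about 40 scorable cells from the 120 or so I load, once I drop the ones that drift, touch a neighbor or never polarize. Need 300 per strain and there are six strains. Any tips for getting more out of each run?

Tally your losses by cause in an existing movie and fix the biggest first. I'd bet on drift and neighbors.

1. For drift, coat the glass with 1 mg/mL concanavalin A, let cells settle for 10 to 15 minutes without flow, then ramp up gently. Load in synthetic medium, since YPD weakens sticking.

2. For neighbors, sonicate briefly and spread cells over more stage positions within the validated gradient. Five-minute intervals should allow several fields.

3. For nonpolarizers, use cultures kept in log phase overnight, and report their frequency, since it may be a phenotype. Sorbitol plus high-dose pheromone can kill cells, though your gradient may be too mild, so finish one run with 0.01% methylene blue. If many stain, try 0.5 M KCl instead and recheck survival and angles.

You can also mix two strains per run, marking one with a fluorescent wall label and swapping labels between repeats. At 100 scorable cells per strain per run, that's nine runs instead of roughly 45, with three replicates each.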